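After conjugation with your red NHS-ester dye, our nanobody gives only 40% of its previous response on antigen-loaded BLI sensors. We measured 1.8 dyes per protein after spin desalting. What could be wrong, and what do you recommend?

The likeliest cause is dye on a lysine in or near the binding site, or on the nearby N terminus. At 1.8 dyes per nanobody, many molecules could be affected. We recommend relabeling fresh protein to 0.5 to 1 dye per protein, starting with a third to half as much dye for 30 to 60 minutes at pH 8.3.

Two other causes are worth checking first:

- The concentration may be lower than you think. Remeasure it after desalting, correcting A280 for the dye's absorbance.
- The dye may have caused aggregation, which desalting won't remove. Look for an enlarged blue shoulder on the dye's absorbance peak, and isolate the monomer by size exclusion. A more sulfonated dye helps prevent this.

To distinguish lost activity from weaker binding, run labeled and mock-treated nanobody at about 0.1 to 10 times the KD on fresh, equally loaded sensors, which also excludes sensor deterioration. An unchanged off-rate with slower apparent association suggests less active protein, while a faster off-rate means the dye weakens binding.

If lighter labeling doesn't help, or a CDR contains lysine, switch to a C-terminal cysteine with a maleimide dye, or to sortase labeling. Your current batch may still work for staining if it is monomeric and you titrate it again.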